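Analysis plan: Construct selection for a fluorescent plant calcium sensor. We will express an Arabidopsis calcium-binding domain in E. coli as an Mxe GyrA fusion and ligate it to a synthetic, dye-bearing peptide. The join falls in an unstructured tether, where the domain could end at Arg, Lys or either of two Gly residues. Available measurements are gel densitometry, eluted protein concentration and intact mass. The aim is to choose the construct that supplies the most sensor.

One Gly construct will be the lead and the other its backup. Choosing Arg or Lys from cleavage rankings would overlook hydrolysis inside E. coli, which can consume almost half of such fusions at 25–37 °C. Gly generally suffers little of this and can still be thiolyzed in good yield. Support for this default is narrow and laboratories disagree, so we will verify it.

The primary outcome will be sensor per liter, which equals fusion expressed multiplied by the fractions intact, thiolyzed and ligated.

After six hours at 25 °C, we will sample cells for a thiol-free gel. With A as fusion intensity divided by fusion mass, and B as the same ratio for free intein, loss is B/(A + B). Losses well above a tenth will prompt testing of the backup or growth at 18 °C, judged by intact fusion per liter.

Chitin-bound protein will receive 200 mM MESNA in strongly buffered HEPES, pH 7.4, for a minimum of 12 hours at room temperature. We will then record residual fusion, thioester mass (+124 Da), ligation efficiency and calcium response.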